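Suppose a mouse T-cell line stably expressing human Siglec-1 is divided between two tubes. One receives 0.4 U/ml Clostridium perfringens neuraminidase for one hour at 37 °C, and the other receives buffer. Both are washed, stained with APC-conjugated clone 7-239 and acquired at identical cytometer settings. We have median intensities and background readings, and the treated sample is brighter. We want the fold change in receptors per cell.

Write the background-subtracted median as approximately

S = k × N × a,

where k is the signal per labeled receptor, N is surface receptor number and a is the fraction labeled. Dividing treated (t) by buffer-only (b) removes k:

R = (Nt/Nb) × (at/ab).

Thus R measures abundance only if a stays constant. Nanomolar binding might seem to guarantee this, but Siglec-1 engages sialic acids crowded on its own membrane, and they mask it from 7-239. Neuraminidase raises a, so R can exceed one with no change in N.

Separating the two factors requires a probe whose labeled fraction hardly changes. Clone 7D2 approximately meets that requirement. This is an empirical property, since it shares both terminal-domain recognition and ligand blocking with 7-239. Hence

R(7D2) ≈ Nt/Nb,

which is the estimate we wanted. Abundance then cancels in the quotient

U = R(7-239)/R(7D2) ≈ at/ab for 7-239.

Because the reference is imperfect, U is an uncalibrated unmasking index and does not give the percentage of receptors masked.

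The procedure follows from the assumptions:

1. Repeat the paired treatment and demonstrate desialylation through reduced MAL-II staining.
2. Titrate each clone in both conditions, remembering that a plateau need not mean a = 1.
3. Stain in separate tubes so that neither probe alters the other's a.
4. Compute both R values and U across replicates. U above one with R(7D2) near one indicates increased access to a similar receptor population.
5. Test that interpretation with GM3 liposomes, whose binding should rise and be prevented by Siglec-1 blockade. Dividing their signal by 7-239 would partly cancel the accessibility term.
6. If both R values are well above one, assess N by surface biotinylation and immunoblotting.

The approximation for 7D2 has thin support, from one cell line in which constant abundance was itself inferred from probe staining. The biochemical measurement also lets you test that assumption.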